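Defective virus particles go uncounted when a stock's infectious dose is measured. They are probably why some stocks grow poorly in airway cultures at high doses but normally at low ones, making a sound strain appear unfit.

The milk protein lactoferrin can mislead in the opposite direction. Dairy powders can suppress yeasts much more strongly than the pure, intact protein, probably because they contain potent fragments. The mechanisms differ, but in each case a preparation's behaviour is assigned to its named component.

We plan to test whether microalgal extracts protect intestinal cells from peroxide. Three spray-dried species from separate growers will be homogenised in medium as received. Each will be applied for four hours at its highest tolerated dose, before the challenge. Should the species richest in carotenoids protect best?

Here too, one preparation speaks for each organism, so passengers from production can set the outcome.

| Named material | Suspected passenger | False reading |
|---|---|---|
| Virus strain | Defective particles | Unfit strain |
| Lactoferrin | Fragments | Potent intact protein |
| Alga | Growth-medium salts | Toxic species |

The richest alga could come last, simply because its residue forces a dose too small to protect.

Although the culprit is unidentified, washing before disruption can remove much of dried microalgae's toxicity. Give each powder two gentle washes in isotonic medium at 10% w/v, then homogenise at 4°C. Clear at only 200 × g for 10 minutes to keep pigments suspended. Find the new tolerance limits, and compare protection at a shared dose below all three.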